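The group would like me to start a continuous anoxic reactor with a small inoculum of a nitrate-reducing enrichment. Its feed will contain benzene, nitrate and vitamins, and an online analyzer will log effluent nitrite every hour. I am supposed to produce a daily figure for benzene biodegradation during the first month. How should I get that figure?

The obvious move is to divide nitrite output by 10 to 15. However, one heavily diluted bottle enrichment in vitamin medium grows and makes about 0.5 mM nitrite before consuming benzene, then makes it more slowly during degradation. Whether reactors behave likewise is unsettled, so I will start by running a matching benzene-free vessel and treating similar nitrite output as background. I will measure benzene by gas chromatography in the feed, effluent and off-gas. My daily figure will be benzene entering minus benzene leaving, corrected for accumulation and abiotic losses.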